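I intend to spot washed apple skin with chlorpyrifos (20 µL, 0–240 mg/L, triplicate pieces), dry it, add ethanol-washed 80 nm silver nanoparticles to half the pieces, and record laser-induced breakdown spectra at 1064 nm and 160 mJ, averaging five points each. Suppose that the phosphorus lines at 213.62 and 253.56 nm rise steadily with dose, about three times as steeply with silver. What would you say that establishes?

Let's begin with where the phosphorus could come from. Chlorpyrifos is about 9% phosphorus by mass, so our top spot of 4.8 µg carries roughly 0.4 µg. Apple skin has its own phosphorus, the nanoparticle preparation could carry a little, and silver might amplify both. But neither source increases with the pesticide dose. They would raise the intercept, which our zero-dose pieces measure with and without silver. To produce the slope, the background would have to track dose systematically, which is very unlikely. Having two phosphorus lines rise together also argues against an accidental spectral overlap.

Now let's ask what nanoparticle enhancement normally relies on. It was developed largely on flat metals, where particles couple to a conducting surface and lower the breakdown threshold. Apple skin is a waxy, uneven insulator over wet tissue, and 1064 nm is far from the resonance of isolated 80 nm silver particles. We therefore shouldn't assume the same mechanism or the very large gains seen on metals. However, silver particles and their aggregates can still supply electrons and ignition sites, and our residue lies at the surface beside them. A threefold gain is quite plausible. Adding the suspension could also redistribute some residue, so a carrier-only control would help us apportion the gain, although the comparison of the two preparations stands either way.

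We can say that these lines track applied chlorpyrifos on apple skin over the tested range, and that the silver treatment makes the calibration about three times as sensitive. The dose-dependent signal is reasonably attributed to the pesticide's phosphorus. The detection limit improves threefold only if the scatter in the blanks stays similar, so we should calculate it separately for each treatment. Because we are measuring an element, the same lines would not distinguish chlorpyrifos from other phosphorus-containing residues on an unknown apple.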